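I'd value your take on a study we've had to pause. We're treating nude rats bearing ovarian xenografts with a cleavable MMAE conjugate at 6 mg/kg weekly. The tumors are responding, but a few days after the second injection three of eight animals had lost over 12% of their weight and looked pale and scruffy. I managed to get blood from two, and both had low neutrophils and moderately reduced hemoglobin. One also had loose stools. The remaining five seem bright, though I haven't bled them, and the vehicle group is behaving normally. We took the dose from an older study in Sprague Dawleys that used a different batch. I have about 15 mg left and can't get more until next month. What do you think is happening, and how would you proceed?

This looks like MMAE marrow and gut toxicity, possibly with secondary infection. Weekly dosing leaves little recovery time, and Sprague Dawley tolerability may not transfer to tumor-bearing nudes. Your batch could also carry more drug or aggregate.

Keep dosing paused and have the vet see the three today about fluids, cultures, antibiotics and humane endpoints. Weigh daily, offer wet food, and get counts with reticulocytes on the other five and controls. Collect marrow, gut and liver from any euthanized.

Recheck the dose calculation, and spend under 1 mg on concentration, DAR, SEC and free drug.

Once weights and counts recover, I'd restart at 3 mg/kg every two weeks, dropping to 2 if toxicity recurs. For eight 200 g rats, that's 4.8 mg per round, so you can cover two with overage.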